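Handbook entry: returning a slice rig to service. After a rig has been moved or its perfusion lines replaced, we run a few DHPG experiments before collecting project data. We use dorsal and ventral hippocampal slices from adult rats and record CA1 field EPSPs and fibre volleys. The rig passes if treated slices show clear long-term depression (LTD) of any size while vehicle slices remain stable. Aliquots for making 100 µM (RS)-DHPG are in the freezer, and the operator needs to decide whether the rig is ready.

The standard 100 µM misleads when an experiment asks how much LTD the tissue can express. It produces roughly half the maximum, which in dorsal slices takes about 1 mM and a check at 3 mM. Passing this test requires only that clear LTD occurs, so use the usual aliquots.

1. Record a stable baseline and an input/output curve, because drift could otherwise be mistaken for depression.
2. Perfuse 100 µM (RS)-DHPG for ten minutes. This dependably gives submaximal LTD, and a concentration series would consume tissue without changing the decision.
3. Wash for 40 minutes and repeat the curve, so that you measure the lasting effect.
4. Fit EPSP slope against fibre volley amplitude to allow for changes in fibre recruitment. Calculate LTD (%) as 100 × (1 − gradient after / gradient before).
5. Run vehicle slices on the same schedule to show that the rig itself causes no rundown.
6. Pass the rig if only treated slices are depressed. Log the values as "LTD at 100 µM" so that later readers know what was measured.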